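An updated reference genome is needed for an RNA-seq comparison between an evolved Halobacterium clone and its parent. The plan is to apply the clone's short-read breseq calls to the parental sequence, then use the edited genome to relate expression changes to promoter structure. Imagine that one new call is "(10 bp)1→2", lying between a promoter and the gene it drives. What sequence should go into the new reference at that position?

Ten base pairs falls within the roughly 8–11 bp that Halobacterium insertion sequences duplicate at their targets. To see why that matters, let a target have length t and an element have length L.

Slippage places a second target directly beside the first, adding t bases. Insertion places the element between two targets, adding L + t. Both events turn one target into two, and in Halobacterium breseq can print the same 1→2 notation for either. Applying the call literally sets L to zero, although it can be a kilobase or more. The edited genome would then show a promoter close to a gene from which it has been separated.

The missing quantity can be measured. If flanking primers give a product of length R in the reference, the clone gives R + t after slippage and R + t + L after insertion. A gel separates these outcomes, and Sanger sequencing identifies the added DNA.

Treat this site as a probable insertion, amplify and sequence across it, and put that structure into the reference before mapping the RNA reads.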